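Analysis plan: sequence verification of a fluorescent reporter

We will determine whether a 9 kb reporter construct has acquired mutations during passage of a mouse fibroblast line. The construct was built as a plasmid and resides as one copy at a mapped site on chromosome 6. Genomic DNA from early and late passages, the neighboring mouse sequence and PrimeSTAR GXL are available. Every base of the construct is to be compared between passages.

We will use ordinary long-range PCR with primers in the flanking mouse DNA. Primers hide bases of interest when they must bind within the target, as on a free circle. There, an inward pair spanning about 130 bp lets GXL copy the whole circle with both sites repeated internally. Our construct is a single integrated copy, so that pair would give only its short amplicon, while flanking primers conceal nothing we need. We will therefore purify and sequence the flank-to-flank product, trim the primers, align reads to the map and compare calls between passages.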